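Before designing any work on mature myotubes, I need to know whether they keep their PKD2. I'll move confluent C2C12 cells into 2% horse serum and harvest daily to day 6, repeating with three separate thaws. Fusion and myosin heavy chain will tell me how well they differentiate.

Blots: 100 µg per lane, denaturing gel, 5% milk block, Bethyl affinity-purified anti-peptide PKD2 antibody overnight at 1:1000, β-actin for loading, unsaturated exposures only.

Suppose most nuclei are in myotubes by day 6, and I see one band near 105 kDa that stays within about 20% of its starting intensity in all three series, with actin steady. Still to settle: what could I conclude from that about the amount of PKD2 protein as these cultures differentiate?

The interpretation depends first on the identity of the band. PKD1 and PKD3 are related to PKD2, so cross-reaction could in principle conceal a decline. However, an affinity-purified anti-peptide antibody recognises a short sequence, normally chosen to distinguish the isoforms. PKD1 usually runs higher, near 115 kDa, although PKD3 could run close to PKD2. To mask a substantial loss, a relative would have to bind well, comigrate, and either dominate the signal or rise as PKD2 fell. That combination is unlikely, and a single band of the expected size gives no reason to suspect it.

A second consideration is that day 6 cultures still contain unfused reserve cells, which might retain PKD2 while myotubes lose it. With most nuclei in myotubes, though, most of the lysate protein also comes from myotubes. If unfused cells supplied roughly a quarter of the protein, they would need about a fourfold increase in PKD2 to hide its disappearance from the rest, timed to keep the daily signal flat. Retention in myotubes is much the simpler explanation.

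Given equal protein loading, steady actin and unsaturated exposures, the supported conclusion is that PKD2 abundance per unit of total protein stays approximately constant through six days of differentiation, with no large rise or fall. Changes of around 20% are not excluded, and abundance does not establish kinase activity or location. It is reasonable to plan further work on the basis that day 6 myotubes keep their PKD2.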